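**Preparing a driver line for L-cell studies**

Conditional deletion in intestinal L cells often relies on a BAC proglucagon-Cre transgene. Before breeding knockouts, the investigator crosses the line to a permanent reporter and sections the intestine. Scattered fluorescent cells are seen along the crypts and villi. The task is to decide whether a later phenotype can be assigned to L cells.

Confirming that labelled epithelial cells are endocrine overstates the driver's selectivity. Recombination also occurs in proglucagon-negative mesenchymal cells of the villus core, which become evident in the weeks after birth. Stains for chromogranin A, HuC/D and CD45 do not identify them.

Use adults of the age intended for phenotyping, and stain for GLP-1, vimentin and α-smooth muscle actin. Above all, score the lamina propria separately and as fully as the epithelium. Include the proximal duodenum and sample widely, as labelling is patchy. Assign identity from position, morphology and hormone content together, because a minority of L cells express vimentin. For each mouse and region, calculate:

Coverage = labelled GLP-1 cells / all GLP-1 cells

Specificity = labelled GLP-1 cells / all labelled cells, including stroma

Record the fraction of villi with labelled cores as well.

The mesenchymal cells can apparently drive overgrowth after tumour suppressor deletion, while consequences for other genes remain unestablished. Therefore, examine target expression and recombination in separated tissue fractions. When both compartments express the target, reproduce the phenotype with an epithelium-restricted driver before assigning it to L cells.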